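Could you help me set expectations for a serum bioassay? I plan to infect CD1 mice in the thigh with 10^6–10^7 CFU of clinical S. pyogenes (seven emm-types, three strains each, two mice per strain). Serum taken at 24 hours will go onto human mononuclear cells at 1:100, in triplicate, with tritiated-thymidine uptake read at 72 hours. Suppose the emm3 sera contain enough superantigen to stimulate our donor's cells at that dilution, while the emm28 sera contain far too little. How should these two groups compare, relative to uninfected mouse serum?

I'll start with what reaches a well. Assuming 200 µl and roughly 200,000 cells, a 1:100 dilution supplies 2 µl of serum, so triplicates are easily covered. Potent streptococcal superantigens stimulate human T cells at roughly picograms to nanograms per millilitre, and you've stipulated that the emm3 sera clear this donor's threshold. These proteins are stable and aren't consumed like a nutrient. They recruit roughly 5–20% of T cells, which start making DNA within about two days, so a pulse ending at 72 hours is well timed. A few divisions shouldn't exhaust the medium, although the strongest sera could reach a plateau and look alike.

Could something else in infected serum blur the comparison? Mouse cytokines are diluted a hundredfold, several act poorly on human cells, and resting T cells respond weakly to cytokines alone. Live bacteria would matter more, since even a few, doubling roughly hourly, would outrun the lymphocytes. Filtering the serum and using ordinary penicillin-containing medium removes that concern. At 1% serum, I also doubt that toxicity or inhibition would erase a superantigen response.

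I also wonder whether emm28 strains might simply survive or spread less well. A tenfold difference in burden could plausibly move serum levels across the threshold. However, that would explain why the sera differ without changing how they behave in the assay. It matters only if you claim less activity per bacterium, for which you would need thigh and blood counts.

I therefore expect the emm3 sera to give clearly greater thymidine uptake than both the emm28 sera and uninfected serum, as a rough estimate several-fold to tens of times background. The emm28 sera should sit at or near the uninfected level. That would mean no detectable activity at 1:100 with this donor, which leaves open that those strains make some superantigen.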